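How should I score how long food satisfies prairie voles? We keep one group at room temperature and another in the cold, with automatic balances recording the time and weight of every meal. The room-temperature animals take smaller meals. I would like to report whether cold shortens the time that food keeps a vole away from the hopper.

A quick interval-per-gram score could make your small-meal group look more satiated, because it ignores leftover food and credits baseline waiting to the meal. Estimate fullness instead, starting from zero after a long pause: new fullness = max(0, √(previous fullness) − k × gap/2)² + grams, where gap is the pause before that meal. Use one k, chosen to predict held-out control intervals. Regress each following interval on fullness, with animal as a random effect and light and dark separate, then compare slopes. The evidence is mostly from rats, so check the fit, and remember that cold might alter emptying.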